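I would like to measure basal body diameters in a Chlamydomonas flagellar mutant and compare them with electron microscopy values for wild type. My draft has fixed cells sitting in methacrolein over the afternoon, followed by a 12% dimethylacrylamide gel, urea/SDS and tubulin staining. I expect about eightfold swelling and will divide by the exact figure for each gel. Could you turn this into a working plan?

A microtubule barrel can expand less than the gel around it. With your recipe, centrioles from at least one human cell type expand best after 7–10 minutes of anchoring, and lose about 15% of that diameter by 20 minutes and a third by 3 hours. That has not been established for algae, but it is good reason to test your afternoon soak.

1. Anchor wild-type cells separately in 0.1% (v/v) methacrolein at 37 °C for 8 minutes. If you want to retain the long soak, run it alongside with everything else identical.
2. Try denaturing for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. This removes the remaining size deficit in briefly anchored human centrioles.
3. Measure about 20 end-on basal bodies per gel, and divide by its factor.
4. Compare with the Chlamydomonas reference at the same position along the barrel, allowing for labeling. If the short sample misses, revisit denaturation and gel composition.

Unless the long soak reproduces the reference, prepare your mutant with 8 minutes.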